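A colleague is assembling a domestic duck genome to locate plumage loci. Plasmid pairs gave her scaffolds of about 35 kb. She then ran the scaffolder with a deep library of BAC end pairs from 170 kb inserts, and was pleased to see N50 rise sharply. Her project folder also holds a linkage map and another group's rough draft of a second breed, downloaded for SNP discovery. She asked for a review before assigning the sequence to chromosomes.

The BAC step should be redone after an intermediate round of linking. Each insert spans about five scaffolds, so its ends skip the immediate neighbors. Those neighbors can enter separate, interleaved chains, each recording the others' sequence as gaps. N50 rises while the assembly inflates, even with a deep library.

The second breed's draft can supply the missing links, because its breaks mostly fall elsewhere. Return to the 35 kb scaffolds, align them to that draft, and chain high-quality hits into unique anchors. Join scaffolds that lie consecutively on one draft scaffold, requiring two pieces of support per join. Take order, orientation and approximate spacing, but copy no bases, or the SNP comparison will be corrupted. Then add the BAC pairs and anchor to the map.

Compare the total span of both versions with the expected genome size, since a large excess suggests interleaving. Experience with this approach is narrow, and borrowed order can conceal rearrangements, so check collinearity against the linkage map.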